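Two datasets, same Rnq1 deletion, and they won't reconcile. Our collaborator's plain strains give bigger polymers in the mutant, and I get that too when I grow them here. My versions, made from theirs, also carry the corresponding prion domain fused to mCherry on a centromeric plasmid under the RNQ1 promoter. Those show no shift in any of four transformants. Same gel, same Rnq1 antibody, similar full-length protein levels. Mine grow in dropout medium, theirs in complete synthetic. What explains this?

The mCherry fusion is the likeliest explanation. It can co-assemble with Rnq1 and change polymer growth or fragmentation. Even from a centromeric plasmid with the native promoter, it adds roughly another gene's worth of prion domain, which your full-length protein levels wouldn't reveal. A tagged Sup35 prion-domain fragment can erase a size shift even when it carries the matching mutation, but whether Rnq1 behaves this way needs checking.

Medium comes second, since it differs along with the plasmid. A changed [PIN+] variant is third, as four transformants agreeing argues against a chance clonal switch.

One gel should separate these, with wild type and mutant harvested at the same log-phase density:

1. Grow the plain strains carrying empty vector beside your fusion strains in the same dropout medium. If only the empty-vector pair shows the shift, the fusion is responsible. If neither does, suspect the medium, and confirm by growing the empty-vector pair in complete synthetic.
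2. Let your strains lose the plasmid, using nonselective growth or 5-FOA if it carries URA3, and compare them with the originals in complete synthetic. If the shift returns, the effect is reversible. If it doesn't, suspect a heritable variant change and rebuild from your collaborator's stocks.

Reprobing an unboiled polymer blot for mCherry will also show whether the fusion is in the smear.

If the fusion is responsible, report sizes from the plain strains. For imaging, try tagged full-length Rnq1, with the matching deletion in the mutant, or a one to two hour pulse of your fusion from an inducible promoter. Accept either only if the shift keeps its direction and approximate size when run beside the plain pair, or fall back on immunofluorescence.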